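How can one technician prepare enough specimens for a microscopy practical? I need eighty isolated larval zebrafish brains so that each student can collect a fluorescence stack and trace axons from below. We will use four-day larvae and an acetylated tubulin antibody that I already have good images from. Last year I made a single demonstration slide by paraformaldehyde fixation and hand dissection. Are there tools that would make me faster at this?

Changing the fixative will help more than new tools, since eighty dissections take around seven hours. Trichloroacetic acid (TCA) followed by collagenase lets you release the class's brains in one dish.

Give anesthetized larvae several hours at room temperature in 2% TCA made up in PBST (PBS containing 1% Triton X-100). Rinse well, then rock them in PBS with 1 mg/mL collagenase. When they begin to break up, usually within 10–20 minutes, rinse repeatedly in PBST. Do not digest beyond 20 minutes. Tip them into a dish of PBST, swirl gently and gather the brains.

After an hour in PBST with 5% normal goat serum and 2% BSA, stain with your antibody at 1:1,000 and then a secondary at 1:500, allowing a night at 4°C for each and washing between them.

There are no firm yield figures, so rehearse on a small batch, check that the axons look continuous and scale up from your own count. Keep the exercise fluorescence-based, because TCA dulls bright-field anatomy, and test any other antibody against paraformaldehyde-fixed material.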